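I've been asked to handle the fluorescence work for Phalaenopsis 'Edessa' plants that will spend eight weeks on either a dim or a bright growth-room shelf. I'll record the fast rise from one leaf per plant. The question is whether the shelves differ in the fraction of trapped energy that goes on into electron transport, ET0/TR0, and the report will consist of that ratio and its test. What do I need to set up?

Two growth light levels make me think of connectivity, the sharing of excitation among photosystem II units. The standard JIP equations leave it out, and in this orchid its estimate is higher in dim light. Differences in flux per reaction centre can therefore lose significance or reverse when each trace's fluxes are multiplied by its own 1 + C, where C describes the curvature of the early rise. If I were comparing those fluxes, I'd need both versions.

But I'm only being asked for ET0/TR0. Electron transport and trapping come from the same trace, so they would receive the same multiplier:

[(ET0/RC) × (1 + C)]/[(TR0/RC) × (1 + C)] = ET0/TR0.

The factor cancels exactly, however much it differs between shelves. A second analysis would give me identical numbers, so the ordinary procedure will do.

1. I'll assign plants to shelves at random and choose leaves of the same age.
2. I'll dark-adapt every leaf for the same period and measure at a consistent time of day, with fixed pulse settings.
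3. I'll inspect each trace for a clipped signal or a poorly seated leaf clip.
4. I'll export fluorescence at 50 µs (F50), at 2 ms (FJ) and at the maximum (Fm).
5. I'll calculate VJ = (FJ − F50)/(Fm − F50), then ET0/TR0 = 1 − VJ, for each trace before any averaging.
6. I'll plot the values and compare the groups, with one value per plant, giving the difference and its confidence interval.

My conclusion will be worded as a fraction of trapped energy, since that is what the ratio estimates. I'll go ahead with the standard calculation and no connectivity correction.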